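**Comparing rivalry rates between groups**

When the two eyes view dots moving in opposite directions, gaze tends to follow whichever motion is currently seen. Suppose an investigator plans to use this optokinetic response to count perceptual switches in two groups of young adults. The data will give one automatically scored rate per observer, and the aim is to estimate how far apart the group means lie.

A quick subtraction of the means may misstate the gap, even with a detector validated by correlation and switch timing. At least one detector passes those checks while inflating low rates and deflating high ones. Whether others do so is unsettled, so test agreement for whichever you use.

Collect two references in every group: observers' reports during rivalry, and known reversals during replay. Both should range from slow to fast. Count only changes between different exclusive percepts, timed at the middle of any mixture. Plot scored rates against each reference alongside the line y = x. Compression appears as a flatter trend, too high at the slow end and too low at the fast end. Compare hits, false detections, blinks and tracking loss across groups as well.

Always present the raw rates. Agreement with y = x gives no sign of this bias, while flattening against reports alone could reflect reporting noise. Treat the gap as a probable underestimate only when all groups share one flattened line, in slope and offset, against each reference. Where errors are unequal or unmeasured, it may be reduced, enlarged or spurious, and you should obtain independent confirmation.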